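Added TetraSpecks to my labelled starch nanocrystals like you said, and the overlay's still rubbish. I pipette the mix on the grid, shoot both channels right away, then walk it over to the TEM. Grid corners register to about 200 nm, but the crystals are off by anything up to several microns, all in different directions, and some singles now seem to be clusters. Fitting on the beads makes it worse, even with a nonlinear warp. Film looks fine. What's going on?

Most likely your crystals are moving between the two images. It sounds as though you shoot the fluorescence while the grid is wet, and then the drying meniscus drags particles around and sweeps singles into clusters. The corners register because they stay put, while the beads move independently, so fitting on them makes things worse. No warp can undo that. The beads only help once everything is stuck down, which my suggestion should have spelled out.

Immobilise the crystals before either image. If your label stays bright when dry, simply dry the grid first. Glow discharge it, apply 3 to 5 µL for a minute or two, blot, rinse on two drops of water to remove loose particles, and let it dry completely in the dark. If too little sticks, pretreat with 0.01% poly-L-lysine for a minute and rinse. If clusters persist, dilute five to tenfold and apply the beads and crystals separately. Image dry, film side toward an air objective, with no mounting liquid.

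If your label dims on drying, as GFP does, or the crystals still clump, use gelatin to hold them apart and in place while preserving fluorescence. Mix your suspension (about 0.002 mg/mL crystals, plus beads) 1:1 with 2% food-grade gelatin, hold at 45 °C for 15 minutes and cool to room temperature. Apply 5 µL for 2 minutes, blot and image promptly, then let it dry for TEM without rinsing or staining. This recipe is for cellulose nanocrystals, so check that your starch and label tolerate the warming and that the crystals show up in TEM, alongside a gelatin-only blank.

To check before using more TEM time, photograph one square wet and again after drying. If the pattern rearranges, you have your cause. You can also put an existing grid back under the fluorescence microscope, choosing a square you photographed but didn't expose much in the TEM, since the beam kills fluorescence.

If you negative stain between instruments, that can move particles too. Skip it for the first test or, on grids without gelatin, stain before fluorescence and check that the signal survives.

For registration, use the corners to find the area, then fit a similarity or affine transform on about ten isolated beads surrounding your crystals. Leave a few others out to measure the error, for which 100 to 200 nm is a reasonable target. Keep the TEM dose low, as starch damages quickly.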